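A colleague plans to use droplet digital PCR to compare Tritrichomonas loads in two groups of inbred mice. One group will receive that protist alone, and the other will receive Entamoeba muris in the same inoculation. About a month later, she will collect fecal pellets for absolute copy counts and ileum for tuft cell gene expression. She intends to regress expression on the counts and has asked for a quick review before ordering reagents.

The sample needs changing, however precise the instrument. In C57BL/6J mice at four weeks, simultaneous E. muris infection reduces Tritrichomonas in the cecum but not in feces, and ileal tuft transcripts track the cecal copies. Lower burden probably drives most of the weakened response. Counting pellets risks making unequal loads look equal.

She should run her assay on cecal contents and plot each animal's expression against cecal and fecal copies separately, checking the pattern in her strain. Neither cecal succinate nor ileal contents is an adequate replacement. Approve the plan once cecal collection is added.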